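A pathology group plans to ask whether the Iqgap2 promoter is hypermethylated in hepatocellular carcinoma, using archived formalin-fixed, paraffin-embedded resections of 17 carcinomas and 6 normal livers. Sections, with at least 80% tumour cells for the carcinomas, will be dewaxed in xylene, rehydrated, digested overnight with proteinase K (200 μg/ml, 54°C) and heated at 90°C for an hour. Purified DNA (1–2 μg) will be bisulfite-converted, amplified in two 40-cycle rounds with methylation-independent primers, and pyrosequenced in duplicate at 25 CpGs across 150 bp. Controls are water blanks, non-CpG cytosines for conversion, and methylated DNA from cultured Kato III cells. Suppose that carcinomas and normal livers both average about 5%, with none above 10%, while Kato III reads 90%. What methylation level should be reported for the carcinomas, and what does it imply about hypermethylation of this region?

The main thing to weigh is whether fixation could have hidden real methylation. Formalin fragments and crosslinks DNA, and deamination can turn an occasional methylcytosine into thymine, which reads as unmethylated. However, a tumour with one fully methylated allele at 80% purity should read roughly 40%. Bringing that down to 5% would require losing most of the methylation signal across 25 CpGs, whereas deamination affects scattered bases. Your digestion and heating reverse much of the crosslinking, and 150 bp is a reasonable target for archived tissue. Residual crosslinks would tend to impede conversion and raise apparent methylation, which the non-CpG cytosines would reveal.

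Two rounds of PCR could also amplify very few surviving templates or favour unmethylated ones. Template scarcity would give erratic results, including some high readings if methylation were common, rather than uniformly low ones. Bias would have to be roughly tenfold to turn 40% into 5%. Kato III is unfixed and heavily methylated, so it cannot establish linearity, but its 90% reading shows that methylated templates are detected, and such severe bias is unlikely with methylation-independent primers.

Report the carcinomas as about 5% methylated, with none above 10%, indistinguishable from normal liver and near the usual background of bisulfite pyrosequencing. This region is not hypermethylated in these 17 tumours. The conclusion applies to the 25 CpGs assayed, and suggests that any loss of Iqgap2 expression in these tumours has another cause.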